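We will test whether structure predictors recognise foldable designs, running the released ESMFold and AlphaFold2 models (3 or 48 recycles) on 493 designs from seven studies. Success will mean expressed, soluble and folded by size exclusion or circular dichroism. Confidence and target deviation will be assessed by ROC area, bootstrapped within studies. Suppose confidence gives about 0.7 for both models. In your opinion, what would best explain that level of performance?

Let's start with what 0.7 means: a successful design outscores a failed one about 70% of the time. Now we compare the score with the label. These models learned to predict coordinates for proteins that do fold, and confidence estimates how accurate those coordinates are. It does not measure folding free energy or competition from aggregation. An idealised design can clearly encode its intended fold and still be unstable, sticky or poorly expressed. Our designs were also chosen as worth making, so most obvious failures were probably removed beforehand.

Could the models instead have learned what expresses well? Solved structures do favour tractable proteins, so some bias is plausible. But neither model was trained on expression outcomes, and neither sees codons, vector or growth conditions. To explain our result, that indirect signal would have to supply most of the discrimination, independently of the packing and hydrophobic patterning that govern folding. It is more likely a minor contributor, and we can check by asking whether confidence still separates folded from unfolded designs among those that expressed.

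We should also consider pooling. If some studies used easy topologies with both high confidence and high success, a pooled curve would gain from those differences, and resampling within studies would preserve that gain. It would overturn our reading only if the individual studies sat near 0.5. I would expect some signal to survive, but we should report their separate areas.

Our best explanation is therefore that both models recognise real sequence–structure compatibility, which is only part of experimental success, in a set already filtered to look good. They catch some poor designs while confidently predicting many that fail through instability, aggregation or expression. That shared limitation explains their similar performance, makes extra recycles unlikely to help much, and leaves confidence useful as a modest enrichment filter.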